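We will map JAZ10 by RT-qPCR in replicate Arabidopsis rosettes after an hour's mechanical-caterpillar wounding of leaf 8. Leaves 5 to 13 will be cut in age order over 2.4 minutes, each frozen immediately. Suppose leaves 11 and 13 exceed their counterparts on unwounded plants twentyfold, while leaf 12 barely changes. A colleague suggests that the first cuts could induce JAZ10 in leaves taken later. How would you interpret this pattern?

The pattern indicates a selective systemic jasmonate response to wounding leaf 8, with the signal reaching leaves 11 and 13 and largely bypassing leaf 12. The harvest cuts do not explain it.

The responding leaves are the ones that rosette anatomy predicts. Leaves five or three positions apart tend to share vascular connections, so leaf 8 is linked to leaves 13 and 11, whereas leaf 12 is poorly connected to it. Electrical and calcium signals follow these routes and trigger jasmonate synthesis in the receiving leaves. An hour is ample time for JAZ10 transcripts to accumulate there.

Your colleague is right that cutting a petiole launches a wound signal, and it could reach another leaf within a minute or two. To affect this measurement, however, the signal would have to arrive, raise jasmonoyl-isoleucine, trigger degradation of JAZ repressors and drive substantial transcription, all before that leaf was frozen. The longest interval available is 2.4 minutes, while a large rise in transcript takes roughly ten minutes or more. Immediate freezing stops the process well short of that.

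The comparison itself also answers the concern. Unwounded plants harvested in the same order receive the same cuts, so any small contribution is already in the baseline against which the twentyfold increase is measured. In addition, leaf 12 is collected between leaves 11 and 13, so the response does not simply grow with time since the first cut.

Keep the harvest as planned, and report each leaf relative to the same numbered leaf on unwounded plants, with the variation among replicate rosettes. You can conclude that wounding leaf 8 strongly induces JAZ10 in distant leaves 11 and 13, in a distribution that matches their vascular connections.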